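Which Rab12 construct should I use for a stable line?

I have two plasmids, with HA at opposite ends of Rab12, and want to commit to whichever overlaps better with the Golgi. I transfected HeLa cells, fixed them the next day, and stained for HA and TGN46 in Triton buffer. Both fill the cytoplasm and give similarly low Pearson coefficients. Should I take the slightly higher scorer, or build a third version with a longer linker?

Hold off on choosing, because those coefficients probably reflect surplus soluble Rab12. It covers the Golgi signal wherever you put the tag, and Triton cannot release it once it is crosslinked. You need to let it out before fixation.

Make a cold buffer of 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate. Rinse living cells twice, then give them 40 µg/mL digitonin in that buffer for 5 minutes on ice. Rinse, leave them in fivefold buffer for 5 minutes, and rinse again at normal strength. Then fix and stain. Digitonin opens the plasma membrane while mostly sparing the Golgi.

Not every lab gets this to work, so include unextracted and untransfected coverslips. Look for lost haze, intact TGN46 staining and HA only in transfected cells.

If both constructs now mark the Golgi, take the N-terminal tag. Rabs are prenylated at the C-terminus, and matching pictures do not prove that this modification is normal.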